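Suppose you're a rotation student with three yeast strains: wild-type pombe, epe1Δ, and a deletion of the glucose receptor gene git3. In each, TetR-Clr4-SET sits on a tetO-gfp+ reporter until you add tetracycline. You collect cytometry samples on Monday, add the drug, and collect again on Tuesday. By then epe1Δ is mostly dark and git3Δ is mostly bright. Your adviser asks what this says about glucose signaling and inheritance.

You want to say that git3Δ forgot. But did it have a silent state to remember? Open Monday's files. Put your gate at the 99th percentile of cells lacking GFP, and lay the whole mutant histogram over silenced wild type and an unsilenced control.

You'll probably find git3Δ already leaky. Yes, it makes less Epe1, and yes, heterochromatin spreads further at the mating-type boundary. At this reporter, though, it starts out defective, and low glucose weakens the start too. We don't know why, and the evidence is slim, which is another reason to look.

Can you just divide Tuesday's off fraction by Monday's? With matching baselines, yes, and compare by doublings too. With a shifted baseline, no. Arithmetic can't make weakly silenced chromatin equal to strongly silenced chromatin. Tell your adviser that initial silencing is impaired and inheritance is unresolved.

If there's a clear off subpopulation, you could sort it before release, check H3K9 methylation by ChIP, and track it with and without drug. You would then learn about that subpopulation only.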